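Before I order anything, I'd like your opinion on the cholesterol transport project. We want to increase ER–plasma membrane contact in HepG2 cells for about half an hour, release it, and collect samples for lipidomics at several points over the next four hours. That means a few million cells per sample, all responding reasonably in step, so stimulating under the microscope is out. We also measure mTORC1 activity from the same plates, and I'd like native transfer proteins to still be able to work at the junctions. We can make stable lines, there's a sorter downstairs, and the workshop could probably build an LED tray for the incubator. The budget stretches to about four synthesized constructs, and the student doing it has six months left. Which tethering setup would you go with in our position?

I'd use iLID and SspB with the LED tray. Light switches whole plates together, and the switch resets within minutes in darkness, though contacts take longer to dissolve. Rapamycin inhibits mTORC1, and even rapalog tethers release too slowly for your chase.

Order plasma membrane iLID-CAAX, two ER-anchored mCherry-SspB versions (micro and the weaker milli), and cytosolic SspB as the non-tethering control. Include a flexible or helical spacer allowing roughly 15 to 25 nm between membranes. The wider end leaves more room for native proteins, but longer rigid spacers give larger contacts that release more slowly and less completely, which could blur your chase. Flank the spacer with restriction sites so you can change it cheaply. Make lentiviral pools, sort for modest, uniform expression, and skip single-cell cloning. Choose the version with the least dark tethering and clear recruitment by TIRF, then check that GRAMD1 can still enter contacts on cholesterol loading and that they return to baseline after the full half hour of light, imaging at 561 nm. If they linger, shorten the spacer as far as GRAMD1 access allows.

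Start around 1 mW/cm² at 450 to 470 nm, pulsing for two seconds in every ten, and check the medium temperature. Use low-riboflavin medium, handle plates under red light, and include dark tether cells and illuminated controls. Collect before light, at switch-off, and at 15, 30, 60, 120 and 240 minutes. Total cholesterol may barely move, so consider following esterification of labelled cholesterol.

Aim for validated pools by month two and a pilot by month three. Get the workshop's commitment before ordering. If they can't deliver, choose the abscisic acid ABI/PYL system, which avoids mTOR but needs washes and releases over hours.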